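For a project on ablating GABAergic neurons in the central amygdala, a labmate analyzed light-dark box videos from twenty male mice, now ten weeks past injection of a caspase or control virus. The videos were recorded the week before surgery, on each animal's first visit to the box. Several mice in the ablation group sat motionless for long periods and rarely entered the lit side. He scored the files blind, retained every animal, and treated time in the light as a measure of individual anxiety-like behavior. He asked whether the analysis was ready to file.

His reading is sound. Stillness becomes hard to interpret once mice have lived for weeks without these inhibitory neurons, since they can develop epilepsy and may be seizing or recovering during a test. These videos, however, predate surgery. Every mouse had an intact amygdala when filmed, and a later lesion cannot explain an earlier pause. He needs no EEG to interpret this session.

Keeping the quiet animals was also correct. Intact mice differ considerably in their willingness to enter a bright compartment, and dropping the reluctant ones would bias the sample.

He should finish with the routine checks, confirming that illumination and session length were constant and that one rule, such as all four paws across the doorway, defined an entry. He should then plot time in the light and transitions for each mouse by its eventual group. Any imbalance existed before treatment, so he should keep these scores as baseline covariates.

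With that, the analysis can be filed. Sessions conducted after the ablation would be a separate matter and would call for synchronized video-EEG.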